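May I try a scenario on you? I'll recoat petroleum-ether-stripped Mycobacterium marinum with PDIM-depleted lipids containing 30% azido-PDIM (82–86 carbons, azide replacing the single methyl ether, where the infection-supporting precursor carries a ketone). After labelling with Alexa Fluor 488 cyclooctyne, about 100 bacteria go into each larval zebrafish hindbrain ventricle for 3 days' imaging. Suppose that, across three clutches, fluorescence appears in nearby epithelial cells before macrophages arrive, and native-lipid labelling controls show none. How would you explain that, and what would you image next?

Let's walk through what each step does to the lipid, starting with the tag. Could the azide turn PDIM into something biologically irrelevant? We are changing one small group on a molecule of 82 to 86 carbons, leaving its long chains and branched esters intact. That position already tolerates either a methyl ether or a ketone, so loss of function is unlikely. Alexa Fluor 488 is a bigger change, being bulky and charged, and could alter orientation or transfer rate. Still, the huge hydrophobic portion should keep the conjugate in lipid environments, so we can trust its destination more than its exact speed.

Next, the cyclooctyne could stick to the envelope or react with thiols, then leak into tissue. Our native-lipid controls receive the same dye and washes yet give no epithelial signal, which argues strongly against carryover or autofluorescence. The triazole linkage is stable, and any liberated Alexa dye would cross membranes poorly.

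Finally, stripping, drying and recoating could leave loose lipid flakes that travel with the injection. The native-lipid control would not reveal those because they would be unlabelled. However, natural PDIM is itself held noncovalently, and flakes should appear as scattered bright spots from the first frame. Progressive spread through cells beside the bacteria would be hard to explain that way.

The likeliest explanation is that PDIM transfers from the bacterial surface into neighbouring epithelial membranes, without needing macrophages to carry it. We would next take time-lapse stacks from immediately after injection, with distinct bacterial, epithelial membrane and macrophage markers, looking for signal spreading from contact sites. We would then photobleach an epithelial patch, where recovery from the edges would support mobile lipid within a membrane. Imaging macrophage-depleted larvae would test their dispensability directly, and a covalent cell-wall label, which should stay with the bacteria, would distinguish lipid transfer from envelope debris.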